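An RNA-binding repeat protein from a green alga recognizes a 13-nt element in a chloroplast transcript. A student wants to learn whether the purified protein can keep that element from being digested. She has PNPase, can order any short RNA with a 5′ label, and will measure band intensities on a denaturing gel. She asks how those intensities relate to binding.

The usual design adds a 3′ tail and seeks a shortened band, but an engaged PNPase may displace the protein. Roughly, band yield equals the fraction bound times the probability of stalling, so even complete binding can yield nothing.

Ending the RNA 0–1 nt beyond the element instead lets the protein hinder engagement itself. Protected molecules stay whole, so calculate survival as full-length signal after digestion divided by protein-only signal. Map boundaries separately, using Dis3 and tailed RNA.

Support comes from one yeast protein, with mixed findings elsewhere, so compare both designs.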